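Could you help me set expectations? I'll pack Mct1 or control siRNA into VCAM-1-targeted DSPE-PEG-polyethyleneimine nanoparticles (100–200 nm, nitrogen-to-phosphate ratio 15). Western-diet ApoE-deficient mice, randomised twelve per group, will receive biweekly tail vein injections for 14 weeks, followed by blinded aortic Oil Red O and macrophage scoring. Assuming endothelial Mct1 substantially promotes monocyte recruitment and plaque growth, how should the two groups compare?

Let's follow the dose from the tail vein. Naked siRNA would be degraded and cleared within minutes, so we might worry about serum nucleases. At a nitrogen-to-phosphate ratio of 15, though, it should be well condensed by polyethyleneimine and shielded by PEG. Degradation would have to outrun uptake by endothelium that directly faces the blood, which seems unlikely.

Could the carrier obscure the comparison? Polyethyleneimine can provoke inflammation, and VCAM-1 binding might itself affect adhesion, but both groups receive the same particles, so those effects should largely cancel.

We should also consider whether silencing lasts. If biweekly means every two weeks, expression may partly recover between doses. Arterial endothelium divides slowly, however, and plaque accumulates over the whole 14 weeks, so this should trim the effect without erasing it.

On your assumption, we should see less Oil Red O-positive area and fewer lesional macrophages with Mct1 siRNA, most clearly in lesion-prone regions such as the arch and root. The reduction should be partial, roughly a few tens of percent, because knockdown is incomplete and the mice remain hypercholesterolaemic. Confirming lower endothelial MCT1 and similar plasma cholesterol at harvest would tie the difference to the intended mechanism.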